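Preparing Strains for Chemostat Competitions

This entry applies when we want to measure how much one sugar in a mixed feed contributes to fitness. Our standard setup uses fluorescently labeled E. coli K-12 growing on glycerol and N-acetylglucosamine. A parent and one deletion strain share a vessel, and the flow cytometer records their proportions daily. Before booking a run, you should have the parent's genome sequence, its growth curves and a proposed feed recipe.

1. Target the first pathway-specific enzyme without a likely replacement, here the deacetylase NagA. Removing the transporter NagE leaves entry through the mannose phosphotransferase system, so the cytometer would understate the sugar's value.

2. Incubate washed cells for 72 hours with the sugar as sole carbon source, including parent and no-carbon tubes. Overnight tests miss slow utilization.

3. Measure the mutant's growth-curve area in broth with sugar and divide by that without. Ratios clearly above one suggest residual use. Ratios clearly below one reveal sensitivity, a real concern because NagA mutants accumulate sugar phosphate.

4. Titrate the sugar if it inhibits, aiming to benefit the parent without harming the mutant. Recheck under chemostat conditions, because exposure differs from batch culture.

5. Confirm glucose growth and complementation to catch unrelated defects.

6. Run vessels with and without the sugar, dividing each final mutant-to-parent ratio by its initial value. The sugar-free result should be near one, or the deletion or label has its own cost. Attribute the sugar's effect jointly to nutrition and sensitivity whenever inhibition remains.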